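Checking PCR fragment ends before plasmid assembly in yeast

When yeast assembles a CRISPR plasmid from PCR fragments with 60 bp overlaps, colonies can grow on selection with parts missing, provided they have the marker and yeast origin. In Saccharomyces cerevisiae BY4741, these omissions, rather than PCR mutations, are the main reason colonies remain unedited. Choosing a polymerase on fidelity alone can therefore backfire. With plasmid parts made using Phusion Flash, a Cas9 cassette of about 5 kb assembles poorly, and roughly 40% of colonies carry the intended integration. Making the parts with PrimeSTAR GXL raises that fraction about 1.5-fold, despite its higher manufacturer-listed error rate.

Shortened fragment ends are a possible explanation that has not been shown. Phusion might instead amplify this particular template poorly, so do not rely on length to predict trouble. Do not expect padding the primers with extra bases or splitting the cassette in half to improve integration. Change the enzyme first.

From bench experience, expect the Phusion-made Cas9 fragment to fail re-amplification with primers of about 20 nucleotides matching its extreme ends, while the other parts and the PrimeSTAR GXL version pass. Use these short primers for the check, because the original tailed primers would amplify a fragment with or without its overlaps.

Re-amplify each purified, diluted fragment beside a correctly assembled plasmid and a no-template blank. If the plasmid fails or the blank amplifies, fix the test. If only the plasmid amplifies, remake the plasmid parts with PrimeSTAR GXL and retest. If both amplify, proceed. If you cannot run the check, make all plasmid parts with PrimeSTAR GXL.

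A workable transformation uses 50 fmol of each plasmid part and 500–1000 ng of each donor part, with lithium acetate, PEG and a 45-minute heat shock at 42 °C. Phusion Flash is a workable choice for the donor parts, and it is reasonable to keep your usual polymerase wherever fragments pass and editing is adequate. Whether the problem extends to other long amplicons, to Q5 or KOD, or to re-optimized Phusion reactions is not established.

Judge success as edited colonies divided by total colonies. A passing fragment need only contain some intact molecules, and incomplete plasmids still arise when every part passes. If editing stays low, PCR across the plasmid junctions in unedited colonies can locate the fault. First try remaking any part that is repeatedly missing, or examine the guide, donor and locus if the plasmids are complete.

A failing fragment can still yield edited colonies. If you already have it and need just one easily screened clone, use it and screen more colonies. If the edited fraction matters, remake the plasmid parts with PrimeSTAR GXL.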